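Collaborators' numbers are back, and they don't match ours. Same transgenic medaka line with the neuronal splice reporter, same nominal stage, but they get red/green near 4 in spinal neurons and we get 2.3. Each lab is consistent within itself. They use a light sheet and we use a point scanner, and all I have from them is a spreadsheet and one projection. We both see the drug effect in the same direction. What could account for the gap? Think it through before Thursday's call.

My best bet is instrument scaling. Red/green depends on laser lines, powers, filters and detector response, so a 1.7-fold gap between a light sheet and a point scanner is unremarkable. The shared drug response is reassuring. The quickest check needs only their spreadsheet: I'll normalize each lab's data to its own vehicle controls. If the fold changes match, a simple scale factor probably explains it.

If they don't, I'd suspect analysis next. Camera offset or autofluorescence left in the weaker green channel compresses the ratio, while oversubtraction inflates it. Maximum projections and different regions of interest add bias, as can depth-dependent loss of green. Running both labs' raw stacks through one pipeline would test that, which their projection can't do.

Biology comes third. Rearing temperature can change real age at the same nominal stage, and red proteins often mature more slowly, so we should compare temperatures, staging criteria, and live versus fixed imaging.

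Before Thursday, I'll ask for a few raw control and treated stacks with metadata, a nontransgenic fish image, and their exact calculation. On the call, I'll propose reporting fold change over control and imaging a shared standard, ideally embryos injected with a tandem fusion of our two fluorophores. If a gap survives that calibration, RT-PCR on stage-matched embryos from both labs will show whether splicing really differs.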